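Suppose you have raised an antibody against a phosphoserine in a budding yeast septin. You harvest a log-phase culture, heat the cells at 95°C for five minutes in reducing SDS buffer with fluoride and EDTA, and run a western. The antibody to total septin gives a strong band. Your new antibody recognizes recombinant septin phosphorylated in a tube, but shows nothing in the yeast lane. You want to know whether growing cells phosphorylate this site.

Before you answer, or start an immunoprecipitation, open the cells another way. Heating cells in SDS can abolish a phospho-specific signal while sparing the total protein, even with inhibitors present. Your recombinant control never went through extraction, so it cannot warn you, and enriching from that extract may just repeat the failure.

So split one culture, pellet it at 4°C, and freeze both pellets immediately in liquid nitrogen. Give one your usual hot treatment. Resuspend the other in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, with protease inhibitors. Use 8 M urea if you need denaturing conditions. Beat with 0.5 mm glass beads for about three one-minute rounds, cooling in between, and aim for 5 µg of protein per µl.

Now add SDS loading buffer and divide that extract. One half stays unheated, and the other gets five minutes at 95°C. Run about 50 µg of all three preparations on one gel, probe with both antibodies, and compare phospho-to-total ratios. These are relative measures, so do not call them occupancies.

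What might you see? A band only after bead lysis means your negative depended on preparation. If the heated half loses it, stop heating. If both halves keep it, suspect something else in the hot extraction. If everything is blank, spike in phosphorylated recombinant septin before lysis to check recovery, then consider enrichment and growth conditions.

Any new band should be absent from excess unphosphorylated recombinant protein and a viable mutant lacking the serine, and should shift with tagging or truncation. Phosphatase treatment gives another check.

I should add that the evidence is qualitative, covers one site and one antibody, and does not show that heat removes phosphate. The heating split and spike are unvalidated diagnostics. Most phosphoserines tolerate brief boiling, and native lysis can leave phosphatases active, so keep hot SDS if it does at least as well.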